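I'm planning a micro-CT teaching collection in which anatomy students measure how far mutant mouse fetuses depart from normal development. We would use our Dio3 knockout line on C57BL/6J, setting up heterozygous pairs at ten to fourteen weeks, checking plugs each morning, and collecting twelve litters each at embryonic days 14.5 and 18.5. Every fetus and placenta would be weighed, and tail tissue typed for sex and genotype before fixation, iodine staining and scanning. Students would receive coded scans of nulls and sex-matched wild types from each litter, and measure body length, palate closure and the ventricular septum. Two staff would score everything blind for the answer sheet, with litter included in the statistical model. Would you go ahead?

The comparison depends on the wild types being normal, and this cross does not guarantee that. Dio3 inactivates thyroid hormone in the uterus and placenta as well as the fetus, and the whole litter draws on one maternal supply. The gene is also imprinted, so a heterozygous dam, particularly one carrying her father's null allele, may have altered thyroid function herself. If that shifts her wild-type fetuses, students would measure from a displaced baseline, which neither blinding nor a litter term would reveal. I am unsure how large the shift would be, but would expect it more in body length than in gross malformations.

Timing worries me more. At day 14.5, the palatal shelves are normally elevating and fusing, and the ventricular septum is just finishing closure. A morning plug leaves conception uncertain by several hours, and littermates differ in stage too. Half a day younger, healthy fetuses could have both structures open, whereas a day older nearly all should have closed. Your scorers could therefore agree perfectly on a gap that only reflects age.

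Numbers look adequate for teaching. With seven fetuses per litter, about seven of twelve litters should contain a null and a same-sex wild type, though deaths among nulls could reduce that and leave milder cases at day 18.5. Iodine shrinkage should affect identically processed specimens similarly, and your fresh weights provide an independent check on size.

I would go ahead, but move the early collection to day 15.5, when an open palate or septum is much easier to interpret. Also collect about four litters per age from wild-type C57BL/6J pairs in the same room, processed and coded alongside the rest. Students can then use littermates to judge the effect of fetal genotype, and the separate litters to judge departure from normal.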